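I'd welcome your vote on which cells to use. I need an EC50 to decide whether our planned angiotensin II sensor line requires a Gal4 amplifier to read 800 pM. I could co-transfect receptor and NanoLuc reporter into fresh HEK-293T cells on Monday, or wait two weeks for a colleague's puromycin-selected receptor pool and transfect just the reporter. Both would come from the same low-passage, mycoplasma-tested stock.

Differences in cell history would normally be the worry, but your shared stock largely removes that.

The options really differ in how evenly the sensing gene is distributed. When its copy number swings widely between cells, their combined response can misrepresent what the design can do. That is the likeliest reason why co-transfection can raise this sensor's EC50 by two orders of magnitude or more, although the size is thinly established. Monday's experiment could make 800 pM look hopeless, and you can't assume that a different plasmid dose would correct it.

Wait for the pool, because the amplifier decision needs cells with an integrated receptor. A transient reporter is fine, and you needn't clone. Give vehicle and 1 pM to 10 µM peptide in triplicate for 24 hours, confirm both plateaus, and repeat independently. If responses around 800 pM are graded and exceed vehicle by three standard deviations, leave Gal4 out.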